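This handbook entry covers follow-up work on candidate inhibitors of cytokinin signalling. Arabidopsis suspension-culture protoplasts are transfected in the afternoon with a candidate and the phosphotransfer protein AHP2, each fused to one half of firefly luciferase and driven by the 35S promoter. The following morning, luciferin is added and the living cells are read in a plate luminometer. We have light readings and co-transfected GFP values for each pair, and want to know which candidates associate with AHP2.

1. Keep the overnight incubation, and judge each pair against matched negative controls. Both fusions must accumulate before complementation gives useful light. Overnight expression causes trouble when luciferase reports cytokinin induction of the ARR5 promoter, because high basal light hides the rise. That assay needs a start about six hours after transfection. Here the promoters are constitutive and no induction is being measured, so the accumulated protein supplies the signal we want.

2. Use equal cell numbers and equal total DNA, with at least four independent transfections per pair, because uptake varies between tubes. Leave out extra ARR2. It is useful for enlarging a weak ARR5 reporter response, but this readout does not depend on that promoter.

3. Pair each fusion with a non-interacting protein from the same compartment, carrying the other luciferase half. This shows how much light comes from chance encounters. Include a known interacting pair to show that the assay works, and untransfected cells as a blank.

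4. Read GFP, add the same amount of luciferin to every well, and measure light after the same delay. Hold the temperature steady, because it affects enzyme activity.

5. Subtract the blanks and calculate R = light/GFP for each transfection, which corrects for differences in delivery. Divide the mean R of the test pair by that of its brighter negative control, and report the scatter among replicates.

6. Check the fusions by immunoblot. A poorly expressed candidate can look like a non-binder, while a poorly expressed negative control can make an ordinary signal look impressive.

7. Repeat promising pairs with fresh protoplasts and confirm them by another method, such as co-immunoprecipitation. Reproducible light above the controls supports association with AHP2. Whether the candidate actually inhibits signalling requires a separate functional test.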